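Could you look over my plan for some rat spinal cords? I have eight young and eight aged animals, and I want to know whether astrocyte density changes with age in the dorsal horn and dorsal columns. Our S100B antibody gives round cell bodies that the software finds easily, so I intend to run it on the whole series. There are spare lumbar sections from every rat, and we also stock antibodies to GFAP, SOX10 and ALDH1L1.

Measure what share of astrocytes S100B labels in each region at each age before staining the series. In mouse corpus callosum, it can label nearly all of them in one place and miss about a third nearby. Those proportions may not apply to rat cord, but if expression changes with age, your software could report a gain or loss of cells that never happened.

Stain spares from both ages for S100B, GFAP, SOX10 and DAPI. Discard SOX10-positive cells, then tally those with only GFAP (G), only S100B (S) or both (B). S100B covers (S+B)/(G+S+B), and GFAP covers (G+B)/(G+S+B). Both figures are ceilings, since cells with neither protein are invisible.

For the horn and columns separately, take the marker with high, similar coverage at both ages. If neither qualifies, validate ALDH1L1 in your tissue. If GFAP wins, count only nuclei that belong to a stained cell body or its emerging processes, and check the software against blinded manual counts.

Report marker-positive astrocytes, and confirm any age effect with an independent marker.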